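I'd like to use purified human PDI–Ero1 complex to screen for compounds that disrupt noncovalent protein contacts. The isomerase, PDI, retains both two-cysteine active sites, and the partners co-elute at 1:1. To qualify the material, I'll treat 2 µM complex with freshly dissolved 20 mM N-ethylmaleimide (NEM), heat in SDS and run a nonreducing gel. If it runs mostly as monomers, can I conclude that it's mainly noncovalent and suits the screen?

Most people would worry about spent or insufficient NEM, but yours is fresh and in enormous excess. I'm more concerned that you are inferring an earlier state from a sample that may remain capable of changing. Unless every reactive part is disabled, you measure what the material has become. Microscopists meet this when a fraction collected as single bacterial ribosomes proves rich in pairs, probably because a pairing factor goes on working after purification.

Your active leftover would be PDI's resolving cysteine, which can cut the disulfide to Ero1. It appears to be inaccessible in the folded complex, and to attack during unfolding even with NEM around. The monomers could thus be made in your sample buffer, and you might screen a whole library against partners that are covalently tied.

So that result would only put a floor under the linkage, which could be as much as sixfold higher. Raising the NEM dose or time won't reveal this. Confirm the 1:1 ratio on a reducing gel, then prepare complex with PDI's Cys400 replaced by alanine and run it beside wild type, checking that the adducts comigrate. Expect the mutant to be mostly linked. It won't give exact wild-type occupancy, since it can lock in a transient bond, but with that result you shouldn't qualify the complex as noncovalent.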